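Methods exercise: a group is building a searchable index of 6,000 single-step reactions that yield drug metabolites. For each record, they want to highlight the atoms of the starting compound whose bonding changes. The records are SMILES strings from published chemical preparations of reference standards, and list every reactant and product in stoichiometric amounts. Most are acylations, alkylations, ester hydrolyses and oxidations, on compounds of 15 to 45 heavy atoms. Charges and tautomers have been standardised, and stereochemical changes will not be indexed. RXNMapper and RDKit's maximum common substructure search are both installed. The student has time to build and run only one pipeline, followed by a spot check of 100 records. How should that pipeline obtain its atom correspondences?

The index needs to identify which atoms in each starting compound gain, lose or change bonds. That requires correspondences across the whole reaction, followed by a comparison of each mapped atom's surroundings.

The word metabolites initially raises a concern, because RXNMapper learned from synthetic patent reactions, and enzymatic records often omit cofactors or the sources of transferred groups. These records, though, describe chemical preparations with every reactant listed. Acylations, alkylations, hydrolyses and oxidations are ordinary synthetic chemistry, so the biological significance of the products does not put them outside its range.

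Complete stoichiometry differs somewhat from patent records, which often omit by-products. Small fragments and repeated reagent molecules may therefore be mapped imperfectly, but swapping equivalent reagent atoms will rarely change a highlight on the starting compound. The oxygen assignment in ester hydrolysis matters more, because it determines whether the acyl or alkyl carbon appears to react. Compounds of 15 to 45 heavy atoms should usually fit comfortably within the input limit, even with reagents included.

Maximum common substructure search is attractive because most of each scaffold survives. However, it compares pairs of molecules and maximises overlap, so the student would have to write rules for multiple reactants, cleaved fragments, changed bond orders and tied matches. That adds work without an evident gain for these reactions. Standardised charges and tautomers already remove many spurious changes, stereochemistry is excluded, and choosing between symmetry-equivalent atoms gives chemically equivalent highlights.

The pipeline should use RXNMapper on the complete reactions, with RDKit then comparing mapped neighbours, bond orders and hydrogen counts to mark the changed atoms. I would spread the 100-record spot check across the reaction classes, including some low-confidence mappings and ester hydrolyses, and judge the highlighted atoms themselves. I would also have the pipeline flag any record that fails to map or shows no change, so that it is not silently indexed. I am fairly confident this will be accurate enough for searching, with a small remainder of errors that the spot check can characterise but will not eliminate.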